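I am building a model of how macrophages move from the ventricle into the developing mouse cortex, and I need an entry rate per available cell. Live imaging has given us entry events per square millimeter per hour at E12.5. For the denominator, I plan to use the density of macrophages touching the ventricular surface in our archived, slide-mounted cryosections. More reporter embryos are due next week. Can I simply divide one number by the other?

Measure the denominator afresh in next week's embryos, using thick slices that you seal in agarose again after cutting. Cryosections shed surface macrophages and leave others stranded on the glass, where they seem to be floating. Your archive would make the attached pool too small and the entry rate too high. If only a fraction f remains attached, the rate is inflated by 1/f, and you cannot assume that f is uniform.

Collect at the same stage as your movies, because surface density falls steeply between E12.5 and E13.5. Use spare tissue to tune the conditions, beginning with 4% paraformaldehyde, 2–3% low-melting agarose at around 37°C, and one to three days for antibody incubations.

Set each fixed brain in agarose without opening the ventricles, and slice it at about 500 µm on a vibratome. Then, before unnecessary rinses or moves, gently drop agarose onto every slice. Your rate depends most on this step, since the blade has just exposed the cells you need to count. Lay a coverslip on top, wait for the gel to solidify, and lift the coverslip away. Leave the gel in place while staining for CD206 and ZO-1.

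Acquire confocal stacks well inside the cut faces, using a plot of intensity against depth to select uniformly stained planes. Count attached macrophages per square millimeter of ZO-1 surface. Keep separate records of free luminal cells and of cells per volume of wall. Then calculate:

Entry rate per cell per hour = entries per mm² per hour ÷ attached cells per mm².

This preparation has had little independent checking, so image the reporter in a few slices before and after staining. Empty stretches, clusters or cells on the glass warn of displacement. In vivo two-photon imaging provides another check, though only for superficial regions.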